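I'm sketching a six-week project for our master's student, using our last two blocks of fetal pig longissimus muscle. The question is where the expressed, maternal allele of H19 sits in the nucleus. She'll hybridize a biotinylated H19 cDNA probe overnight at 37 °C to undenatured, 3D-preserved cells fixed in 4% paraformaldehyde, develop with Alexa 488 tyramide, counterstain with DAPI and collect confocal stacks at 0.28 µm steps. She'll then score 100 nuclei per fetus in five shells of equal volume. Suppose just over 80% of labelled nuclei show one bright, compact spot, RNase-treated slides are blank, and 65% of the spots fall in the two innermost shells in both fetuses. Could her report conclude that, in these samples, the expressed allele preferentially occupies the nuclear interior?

With five shells of equal volume, we'd expect 40% of randomly placed spots in the inner two, so 65% in each fetus is well beyond counting noise. Two fetuses are enough for a claim limited to these samples. Poor probe penetration should favour the periphery, and steps of 0.28 µm are adequate for such broad shells. Blank RNase slides argue against endogenous biotin, peroxidase or binding to DNA. So we could trust that an RNA focus tends to lie in the interior.

But our sentence is about an allele, and we have only imaged RNA. One spot per nucleus fits an imprinted gene's transcription site, and H19's established imprinting makes maternal origin reasonable. Does the spot have to sit on the gene, though? A cDNA probe recognizes finished H19 RNA as well as nascent transcripts, and H19 is abundant in fetal muscle. Tyramide could make a local store of released RNA look just as bright and compact. If that store lay in the interior while the gene sat elsewhere, we'd get the same single spot, the same RNase result and the same agreement between fetuses. Scoring more nuclei would never separate those cases.

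I think a transcription site is the likelier explanation, but the whole conclusion depends on it, and we can test it on a small part of the tissue. Deposited tyramide is covalently bound, so it should survive denaturation for subsequent DNA FISH.

As designed, then, her report could confidently say that H19 nuclear RNA foci are preferentially interior, with the allele's position left as an inference. Before using up the blocks, let's have her add a genomic probe for the H19 region in a second colour on one slide per fetus, scoring about thirty nuclei each. If the RNA spot consistently touches one of the DNA signals, she can make the claim about the expressed allele.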